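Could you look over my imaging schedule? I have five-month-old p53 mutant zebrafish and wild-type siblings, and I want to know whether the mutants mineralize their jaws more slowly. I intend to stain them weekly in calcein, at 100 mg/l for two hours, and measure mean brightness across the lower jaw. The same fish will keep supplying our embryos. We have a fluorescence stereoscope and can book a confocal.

Book the confocal, because you need to separate skin from bone. Breeding tubercles on the jaw have dead keratinized caps that take up calcein. Loss of p53 reduces tubercles, so your mutants could look dimmer with perfectly normal bone. Your crosses add another difficulty: caps can be shed within a day, especially after spawning, and staining takes 7–14 days to recover. Baseline subtraction cannot remove such a changing contribution.

1. Map tubercles in both sexes at each session, and log all matings.
2. Before and after staining, acquire stacks at fixed settings, with a pinhole near one Airy unit and a reflection channel marking the surface.
3. Find the hollow surface cones in orthogonal views, and mask the epidermis before projecting. This is the essential step.
4. In a consistent dentary region away from tubercles, calculate (mean bone − mean background) / mean fluorescent reference. Uptake is the poststaining value minus the prestaining value.

How much of the jaw's fluorescence comes from tubercles is unmeasured. Compare masked and unmasked pilot values, and confirm any genotype difference by micro-CT.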